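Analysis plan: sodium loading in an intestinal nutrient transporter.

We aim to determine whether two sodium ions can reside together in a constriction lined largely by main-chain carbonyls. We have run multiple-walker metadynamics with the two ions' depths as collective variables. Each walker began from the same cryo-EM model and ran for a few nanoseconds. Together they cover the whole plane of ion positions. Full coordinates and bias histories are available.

**Rationale.** Metadynamics accelerates the chosen variables, but other slow motions can remain trapped. An outward-facing side chain can set the orientation of its own sodium-binding carbonyl, and its preferred rotamer may change on loading. Walkers can thus cover every depth with the wrong rotamer proportions and miss a real minimum. Evidence for this effect comes from limited simulation work, so our trajectories will decide whether it applies.

**Screening.** We will trace all lining residues' side-chain torsions for each walker, including residues that touch sodium only through the main chain. Rare or occupancy-dependent switching will trigger the work below. If switching is frequent throughout, the existing surface will stand.

**Primary analysis.** We will rebuild the sodium surface once per rotamer. All walkers in a set will carry an identical dihedral restraint, the weakest that stops switching. Sets will share no bias history and will be reweighted independently.

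**Torsional profiles.** We will hold the constriction empty, with one ion at either site, and with two ions. In each condition we will sample the torsion with umbrellas 10° apart at 20 kcal/mol/rad², raising the stiffness where barrier tops are missed. We will initiate runs from every rotamer and extend any that disagree.

**Reporting.** Each surface will be labelled by its rotamer, since their zeros are unrelated. Any equilibrium surface will be calculated as

W(z) = −kT ln Σₛ pₛ exp{−[Wₛ(z) − Wₛ(z₀)]/kT}.

Here Wₛ is the surface for rotamer s, corrected for the restraint's bias inside its basin. The weight pₛ is that basin's population with the ions held at reference depths z₀. This standard relation is unvalidated for our system, and adding the torsion as a third collective variable offers an independent route.

**Acceptance.** If a rotamer stabilizes double loading, double loading must shift the torsional profile toward it. Otherwise we will sample further before drawing conclusions.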